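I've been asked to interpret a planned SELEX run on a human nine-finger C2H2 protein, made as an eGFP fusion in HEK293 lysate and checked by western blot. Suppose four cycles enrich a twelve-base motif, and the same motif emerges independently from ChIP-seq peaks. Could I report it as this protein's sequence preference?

A blot on a preparation meant to do a job makes me pause, because early inspections flatter things that fail later. Microchannels cast in a water-softening polymer can look excellent, then lose much of their depth during sealing. Similarly, zinc-finger lysates with good bands usually give no motif, and wheat germ extract succeeds about three times as often.

But I can only be fooled that way if the band is my evidence of function. Here I would have enrichment itself, independently confirmed. Protein source mainly governs whether a motif appears, and factors that work in both lysate and cell-free systems show matching preferences.

So yes, I'd report the motif, with its enrichment and the ChIP-seq agreement. There would be no reason to remake this protein in wheat germ.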